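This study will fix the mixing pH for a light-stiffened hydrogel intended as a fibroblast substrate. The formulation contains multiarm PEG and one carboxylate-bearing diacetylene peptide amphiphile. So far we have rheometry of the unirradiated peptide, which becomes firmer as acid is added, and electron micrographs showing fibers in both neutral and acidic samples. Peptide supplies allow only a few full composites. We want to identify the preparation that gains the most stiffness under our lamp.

The decision will rest on a small-volume polymerization screen. The existing rheometry cannot settle it, because acid can promote gelation while apparently moving diacetylenes out of the arrangement in which they react.

We will begin with the free-flowing pH 7 solution and bracket it with pH 5 and 9, all at about 5 mM with no salt added. Spectra will cover exposures of 30 seconds through one hour. At equal exposure, the highest absorbance integral across 400 to 700 nm will define the center of a finer pH series. This is a relative endpoint, and failure to gel will not disqualify a sample. Because a neutral optimum is not established for other sequences such as ours, we will follow the measured peak.

Composites will contain 50 mM amphiphile and 10% PEG, with every ingredient preadjusted to that pH and the cross-linker added last. After setting, they will be illuminated under mineral oil until the slowest stops stiffening. We will compare final and initial moduli at 1 Hz and 0.1% strain, include an unreactive control, and remeasure after soaking in medium.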